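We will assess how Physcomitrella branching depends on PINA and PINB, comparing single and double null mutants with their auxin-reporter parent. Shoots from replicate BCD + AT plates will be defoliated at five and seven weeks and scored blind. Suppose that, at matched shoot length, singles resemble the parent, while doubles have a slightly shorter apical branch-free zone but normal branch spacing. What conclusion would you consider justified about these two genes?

My first question is whether a slightly shorter zone could just reflect different growth. Taking rough values, a shoot 5 to 10 mm long built over a month extends by 0.2 to 0.3 mm a day. A branch-free zone of a few millimetres therefore represents a week or two of growth, and a 10 to 20% shortening could come from buds appearing a day or two earlier, or from similarly reduced extension. Matching shoot length removes the main size effect, though it doesn't exactly match age. General compression of the stem should also bring branches closer together, however, and their spacing is normal. That favours a local change near the apex.

Next I wonder whether the assay has saturated, hiding a larger role. If nutrient depletion were capping branching after five to seven weeks, or every available site had already branched, genotypes could converge. But moss normally leaves many leaf axils unbranched, so there is room for a substantial increase. Two harvest ages provide a check on late depletion, and a major loss of inhibition should still put branches close to the tip. Defoliation followed directly by scoring is far too quick to induce new ones.

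Is so small an effect physically plausible? With a rough effective diffusion coefficient of 10 to 100 square micrometres per second, auxin could spread a millimetre in hours to about half a day, compared with several days to grow that far. Movement through plasmodesmata, or by remaining carriers, could therefore maintain much of the pattern, although this experiment doesn't identify the route.

I would conclude that PINA and PINB make a modest, overlapping contribution to branch suppression near the apex, with either gene alone being sufficient. They are not required for normal branch spacing under these conditions, and most apical inhibition persists without them. That leaves auxin itself, and other means of transporting it, as possible major regulators.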